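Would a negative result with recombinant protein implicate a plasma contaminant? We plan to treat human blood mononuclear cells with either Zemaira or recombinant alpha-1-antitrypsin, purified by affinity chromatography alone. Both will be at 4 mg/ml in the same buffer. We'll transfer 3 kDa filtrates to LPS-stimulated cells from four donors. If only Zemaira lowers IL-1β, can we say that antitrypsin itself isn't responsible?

Best answer: You're treating the protein in two differently made products as identical. Processing can change potency without changing anything on the label. Cereal chemists meet this when amylase lots of equal stated activity digest the same wholemeal to different extents, possibly because flour hampers some lots.

Your matched concentrations guarantee no more than their matched units. You could spend months hunting a contaminant when the difference probably lies in antitrypsin's own chemical state.

Filtrate activity correlates with a free thiol at Cys232, a residue that is often capped. Zemaira's purification includes reduction, which should uncap it. Thiol-poor preparations, including Prolastin and some recombinant material, give little or no suppression, even though oxidized protein is the active form against ATP-triggered release.

Measure thiols per molecule in both preparations after buffer exchange. Then selectively block Zemaira's thiol, and separately reduce the recombinant protein and remove the reductant, including cell-free filtrates to catch carryover. If the thiol is responsible, blocking should abolish activity and reduction should confer it.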